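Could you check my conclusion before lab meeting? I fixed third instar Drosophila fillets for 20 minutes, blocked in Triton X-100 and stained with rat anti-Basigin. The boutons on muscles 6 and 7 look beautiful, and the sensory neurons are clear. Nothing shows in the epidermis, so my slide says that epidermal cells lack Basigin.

Your fillets met fixative before antibody. That order can hide epidermal Basigin while boutons and neurons stain brightly, so they are misleading positive controls. Hold the slide.

Incubate live fillets with primary, 1:100 in detergent-free saline, for 15 minutes at room temperature. Give three 3-minute PBS rinses, then fix in 4% paraformaldehyde for 18 minutes. Afterwards, replace Triton with Tween-20, which this antibody reportedly needs, although that swap alone will not restore the signal. Image beside fixed-first and no-primary fillets at identical settings, looking for epidermal cell outlines.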